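A protein biochemist who sees a complex sediment at its usual position will assume that it is whole. After partial digestion, however, a strongly labeled fragment can remain atop the gradient, perhaps freed by detergent. A binding map drawn from the main peak then underrates that region.

A soil scientist may assume that rinsing a mineral fraction removes only the salt used to separate it. Organic carbon leaves too, so the minerals appear to store less than they do. In both cases, a respectable-looking sample has lost part of the very thing being measured.

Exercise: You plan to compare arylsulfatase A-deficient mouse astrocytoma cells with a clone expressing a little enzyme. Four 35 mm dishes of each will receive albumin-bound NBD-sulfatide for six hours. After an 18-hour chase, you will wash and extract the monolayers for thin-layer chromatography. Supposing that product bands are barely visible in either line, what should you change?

Solution: Begin by listing what never reaches the detector. The monolayer matches the gradient peak and the rinsed minerals, while the chase medium matches the upper fractions and the washings. These cells export most of their labeled products, so the clone's activity would be poured away and the lines wrongly judged alike. Soil can simply be dried unwashed, but skipping the final wash would not help here, because the products have already left during the chase.

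Collect that medium and pass it over conditioned C18. Wash with 4 mM HCl, elute with chloroform/methanol (1:1), dry, and separate beside standards. The clone should release products, and the deficient line almost none.

Also replace the albumin. FuGENE HD gives three to four times the uptake, probably because anionic sulfatide, like DNA, forms positively charged complexes with it. For each dish, dissolve 5 nmol in 1.5 µL methanol and mix with 1.5 µL of the reagent.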